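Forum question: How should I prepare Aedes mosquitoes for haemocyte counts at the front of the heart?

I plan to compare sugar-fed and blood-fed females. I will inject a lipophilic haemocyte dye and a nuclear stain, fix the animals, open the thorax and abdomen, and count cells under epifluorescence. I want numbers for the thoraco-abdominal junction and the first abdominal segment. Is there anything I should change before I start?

Best answer: Count those two sites before you cut the body open. In female Anopheles gambiae labelled with CM-DiI, dissection can leave fewer identifiable haemocytes in the first segment. Some still show, so the loss is easily overlooked. With Aedes and your dye, treat this as something to expect and check.

Why would the count fall? My best guess is that glare from torn flight muscle, which can take up CM-DiI, hides neighbouring cells, though cutting might knock some loose as well.

After fixing, remove the head, legs and wings and lay the mosquito dorsal side up. Count through the cuticle at 200–400×, accepting only haemocyte-sized cells with both labels. You may still miss some, so prepare both groups alike and check that feeding does not alter visibility.

If this proves too laborious, count about 15 intact females, dissect them and recount the same individuals, watching for newly stained muscle. Switch to dissection only if the numbers hold. Otherwise, take both counts from unopened mosquitoes.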